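Dendritic cells given no antigen at all can switch on a T cell receptor that recognises one of the body's proteins. They are probably presenting pieces of their own copy. Feeding them that protein then adds little signal, and a truly self-reactive receptor may be scored as negative.

Likewise, tumour cells may migrate no faster when given exosomes, the small vesicles that cells secrete. Their own vesicles and a rich medium are possibly doing all that can be done. In each assay, the sample has a private source of what is being tested.

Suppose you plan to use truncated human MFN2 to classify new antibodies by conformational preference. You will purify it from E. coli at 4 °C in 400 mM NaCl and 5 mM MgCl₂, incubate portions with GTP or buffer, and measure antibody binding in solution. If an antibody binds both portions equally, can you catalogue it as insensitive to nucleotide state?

The two portions differ only by something that the producing cells also contain, and an earlier dose can make a later one redundant. Bacterial nucleotide is the counterpart of the home-made antigen or vesicles. The antibody may see much the same protein twice, so a useful dimer-selective reagent could be mislabelled. With living cells you would suppress the source, but here you must dislodge what remains bound.

MFN2 from these buffers retains host nucleotide and is mostly dimeric, so equal binding settles nothing. Prepare a true empty reference first.

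1. Lyse and run Ni-NTA in 1 M NaCl without magnesium, at 4 °C and pH 7.5.
2. Dialyse overnight in 800 mM NaCl, still without magnesium.
3. Gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.
4. Confirm a mass near 50 kDa by light scattering. Because monomers can hold GDP, also test a denatured aliquot by HPLC.
5. Compare antibody binding after incubating 50 µM protein with or without 500 µM GTP for two hours at room temperature.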